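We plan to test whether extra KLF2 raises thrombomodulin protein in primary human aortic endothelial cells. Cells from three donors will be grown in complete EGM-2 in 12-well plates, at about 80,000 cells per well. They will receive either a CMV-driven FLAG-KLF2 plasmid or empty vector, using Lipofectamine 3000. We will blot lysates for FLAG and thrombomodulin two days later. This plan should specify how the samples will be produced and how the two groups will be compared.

Every well will be kept in 5 µM MRT67307 for the first 24 hours, including the period after the complexes are removed. Lipofectamine 3000 alone gives barely any overexpression in these cells, so unchanged thrombomodulin could simply mean that too little KLF2 was made. Continued exposure to this TBK1/IKKε inhibitor raises transgene protein four- to fivefold. Giving it only beforehand, or only during transfection, brings no gain.

**Procedure**

1. Seed the cells the day before transfection.
2. Prepare complexes with 0.2 µg DNA per well, or 2.5 µg per million cells. Doubling the DNA does not reliably help with this seeding schedule, although it does in sparser cultures grown for two days.
3. Add MRT67307 to 5 µM immediately before the complexes. Empty-vector wells will receive identical exposure throughout, so that an effect of the drug is not credited to KLF2.
4. At 4 hours, rinse off the complexes and add complete EGM-2 **containing fresh 5 µM MRT67307**. Plain medium at this step would forfeit the benefit.
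5. At about 24 hours, wash out the drug and return to ordinary complete medium. Expression persists, and longer treatment adds nothing.
6. Lyse the cells at 48 hours.

**Analysis**

We will confirm FLAG-KLF2 expression, normalize thrombomodulin to total protein, and calculate the KLF2-to-empty-vector ratio within each donor. Donors will be the biological replicates. Because more transgene protein does not imply that most cells are transfected, each ratio will be interpreted as an average over the culture.

The drug may work by relieving cGAS–STING suppression of the transgene, but that explanation is unproven, so we will not substitute a selective STING inhibitor. We will report all three ratios and their geometric mean as the effect of KLF2 relative to drug-matched controls.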